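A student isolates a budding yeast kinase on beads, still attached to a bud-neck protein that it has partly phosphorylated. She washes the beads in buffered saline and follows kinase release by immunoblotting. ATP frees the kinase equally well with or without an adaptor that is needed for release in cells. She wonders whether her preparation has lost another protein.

**1. How can such data arise?**

A stalled kinase may hold ADP until a regulator helps it leave. Washing can strip that ADP, letting ATP enter unaided, so the adaptor looks dispensable.

**2. What should she try before hunting for partners?**

She should preincubate half the beads with 10 µM ADP and 10 mM MgCl₂, omitting ADP from the rest. Without rewashing, she should test each half with buffer, 100 µM ATP, adaptor, or both.

**3. What would support this explanation?**

Preloading would suppress release by ATP alone, and including the adaptor would restore it.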